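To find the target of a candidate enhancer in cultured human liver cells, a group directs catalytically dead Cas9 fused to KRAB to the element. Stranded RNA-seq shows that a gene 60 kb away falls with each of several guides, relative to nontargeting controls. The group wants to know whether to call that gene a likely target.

**1. When can disabling a locus create misleading transcripts in a nearby gene?**
This can happen when a deletion removes termination signals but spares a promoter, whose RNA then runs onward into the gene on either strand.

**2. Does that apply here?**
No. Dead Cas9 does not cut DNA, so every termination signal remains in place, and there is no deletion junction to investigate.

**3. How should the group proceed?**
They should run the ordinary differential expression test across replicates. A significant drop shared by independent guides supports calling the gene a likely target of the element.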